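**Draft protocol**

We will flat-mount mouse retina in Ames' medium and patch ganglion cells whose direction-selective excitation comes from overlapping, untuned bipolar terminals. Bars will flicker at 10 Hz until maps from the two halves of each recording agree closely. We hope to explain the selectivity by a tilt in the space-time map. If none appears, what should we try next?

**Comments**

Too little data is an unlikely culprit, given your stopping rule.

However, your unit of measurement contains many smaller units, and local contrasts fade when these are merged. Anatomists measuring standard compartments of fly brains miss strong sex differences because the enlarged regions ignore those boundaries.

Your compartment is the whole cell, which blends the terminals' fields. You might dismiss input differences just when they matter. In simulations, size, orientation or surround can nearly match kinetics as a source of selectivity, even with identical input timing and an unremarkable summed map. Reorganise the project around single inputs:

1. Image glutamate across the dendrites, keeping regions small enough to avoid merging terminals.
2. Present 20 µm bar noise at several orientations.
3. Fit each input's time course, centre width, elongation and surround.
4. Test each property for a gradient along the preferred axis.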